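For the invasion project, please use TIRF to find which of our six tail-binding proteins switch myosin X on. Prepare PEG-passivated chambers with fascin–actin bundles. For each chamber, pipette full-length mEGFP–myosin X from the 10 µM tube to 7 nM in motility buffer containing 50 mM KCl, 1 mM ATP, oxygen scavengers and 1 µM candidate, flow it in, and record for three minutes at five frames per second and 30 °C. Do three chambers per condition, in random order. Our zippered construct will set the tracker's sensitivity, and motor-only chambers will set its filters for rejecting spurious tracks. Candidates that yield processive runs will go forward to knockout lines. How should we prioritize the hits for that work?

Before ranking anything, I need to know what a run would mean. Full-length myosin X should be mostly a folded monomer at 7 nM, and it has to open and pair to walk. Mine, however, comes straight from 10 µM, where its weak coiled coil may already have paired some molecules. If those dimers take minutes to separate after the roughly 1,400-fold dilution, they will still be present during my three-minute movie. I don't know their lifetime, and autoinhibition may keep them rare, but every chamber gets a fresh dilution, so random order won't help.

That could mislead me twice. Motor-only chambers could contain real runs, and filters tuned to reject them would discard the very events I want. A candidate that merely preserves existing dimers could also look like one that switches monomers on. The zippered construct shows that the tracker can see a stable dimer, but wouldn't expose either problem.

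Other explanations worry me less. A candidate that tethers myosin to actin should give static or diffusing spots, which won't pass as directed runs. Aggregates could move, but their brightness will be evident in the same movies. ATP depletion is negligible with so little motor, and PEG should limit losses to the glass.

I'll dilute the motor to just above 7 nM in motility buffer and let it stand before adding candidate, setting the wait by filming motor alone at about 0, 10, 30 and 60 minutes until runs per unit of motor fluorescence level off. Only equilibrated chambers will set the filters, with any remaining directed runs counted as basal activity. Hits will then be ranked by their increase over that baseline in runs per micron of bundle per minute, consistent across all three chambers. Those whose moving spots are about as bright as the zippered dimer go to knockout first, with run length breaking ties.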